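When does a blank result mean that nothing happened? A bacterial virus can reproduce yet leave no visible hole in a bacterial lawn, because making one also requires repeated spread through agar. Growth in liquid culture exposes these overlooked infections.

Similarly, immune cells screened for multiplying against a tumour may fail that test and still kill it. Division possibly needs stimulation that the tumour doesn't supply. Both tests ask for more than the ability being sought.

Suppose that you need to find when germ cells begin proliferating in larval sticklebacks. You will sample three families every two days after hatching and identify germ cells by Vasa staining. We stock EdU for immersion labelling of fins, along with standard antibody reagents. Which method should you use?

Immersion labelling adds a demand too, so it may overlook active cells. Incorporation here matches spreading through agar or multiplying against the tumour, and its failure would date the onset too late.

Multiplying zebrafish germ cells can miss EdU despite well-labelled somatic neighbours, perhaps through poor incorporation. Results vary by lab, and sticklebacks need their own check.

1. Count germ cells at every age.
2. Stain for phospho-histone H3, which needs no uptake, titrating tyramide amplification against a no-primary control.
3. Score Vasa-positive cells with nucleus-wide signal, and look for when their percentage rises.
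4. Trust EdU only if it labels germ cells in a growing population, however bright the soma.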